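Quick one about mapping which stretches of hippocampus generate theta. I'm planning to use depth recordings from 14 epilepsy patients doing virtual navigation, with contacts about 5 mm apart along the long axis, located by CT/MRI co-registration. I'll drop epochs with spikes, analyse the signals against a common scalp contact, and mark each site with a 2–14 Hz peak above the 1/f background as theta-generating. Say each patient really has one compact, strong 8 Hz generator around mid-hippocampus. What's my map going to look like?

Let's ask what a peak above the 1/f background establishes. It tells us that a rhythm is present in the voltage between two electrodes. To call that contact a generator, we need the signal to be local, which is a fair assumption for spikes on a microelectrode or for closely spaced differential recordings.

Here we have large contacts referenced to the scalp, recording a strong, synchronous source in layered tissue. Its field spreads through the surrounding brain, and our neighbouring contacts are only 5 or 10 mm away. Amplitude falls with distance, but our rule only asks whether a peak clears the background. If the source has, say, ten times the amplitude needed for detection, a contact receiving a fifth of it still passes. Roughly, we could see it a centimetre or more away, depending on geometry, which is a large part of a hippocampus about 4 cm long.

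The reference can add to this, because any scalp alpha or theta enters every channel. That depends on placement, whereas spread from the generator will occur even with a quiet reference.

We should expect a broad stretch of apparently theta-generating sites, possibly most of the sampled axis, all at 8 Hz. They will be highly coherent, with phase differences near zero or 180 degrees and amplitude generally greatest near the middle. To localize the source, we should re-reference to adjacent bipolar pairs or take a second spatial difference, then look for steep gradients and phase reversals, accepting a resolution of about the contact spacing.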